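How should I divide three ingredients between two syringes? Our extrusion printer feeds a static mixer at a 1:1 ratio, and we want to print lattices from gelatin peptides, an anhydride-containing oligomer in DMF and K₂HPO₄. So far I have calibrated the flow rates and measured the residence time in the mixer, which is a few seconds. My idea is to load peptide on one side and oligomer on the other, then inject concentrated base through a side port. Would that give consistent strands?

Concentrated K₂HPO₄ throws a white precipitate when it touches gelatin peptides, and clearing it takes at least 30 s of thorough mixing. Your side port would create that solid just as cross-linking begins, risking weak, irregular strands. The phosphate belongs in the peptide syringe, fully dissolved before loading.

For 2 mL of that feed, add 0.4 mL of 0.52 M K₂HPO₄ to 1.6 mL of 37.5% (w/v) peptide. Let it turn cloudy, then mix well for half a minute or more, until it is entirely transparent. You now have 30% peptide in 104 mM phosphate, which allows more working time than the 174 mM used for casting. Fill the second syringe with 7% oligomer in DMF, so that the cross-linker only ever meets a clear solution.

Phosphate sets these gels more slowly than an organic base does, so find your printing window with a rheometer time sweep. The warning about late phosphate is reasoned from the chemistry and has not been tested directly. Inspect a short printed line for uniformity before committing to a lattice.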